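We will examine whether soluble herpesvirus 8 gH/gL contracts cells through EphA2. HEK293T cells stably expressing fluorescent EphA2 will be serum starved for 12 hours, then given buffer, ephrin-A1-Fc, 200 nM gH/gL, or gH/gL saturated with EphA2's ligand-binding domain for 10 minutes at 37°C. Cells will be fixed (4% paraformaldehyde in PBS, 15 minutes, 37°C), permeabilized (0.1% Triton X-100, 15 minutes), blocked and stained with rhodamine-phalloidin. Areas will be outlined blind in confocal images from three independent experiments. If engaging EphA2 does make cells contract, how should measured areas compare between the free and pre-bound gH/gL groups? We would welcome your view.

Because the readout is cell area after fixation, it is worth considering whether paraformaldehyde could shrink or reshape the cells. To distort this comparison, it would have to act differently on the free and pre-bound groups, or erase a contraction that had already occurred. Neither is likely. Warm 4% paraformaldehyde preserves the actin cytoskeleton and footprint of adherent cells well, and Triton is added only after crosslinking. Any slight shrinkage will be shared by all four groups, so their order should be preserved.

If EphA2 engagement drives contraction, cells given free gH/gL should have smaller areas than cells given the pre-bound complex. At 200 nM, gH/gL is comfortably above its nanomolar dissociation constant and should occupy much of the accessible receptor. Ten minutes at 37°C is enough for EphA2 signalling to produce actomyosin contraction. Saturating gH/gL with the ligand-binding domain covers the site it needs to engage cellular EphA2, so that group should remain at or near the area of the buffer control. Ephrin-A1-Fc should also reduce area, although not necessarily by the same amount as gH/gL.

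Individual HEK293T cells vary considerably in size, so expect overlapping distributions with a consistent shift in the means of the three experiments. With blind outlining and both reference groups, the design is well suited to the question. Contraction with free gH/gL that is lost on pre-binding would support action through its EphA2-binding site.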